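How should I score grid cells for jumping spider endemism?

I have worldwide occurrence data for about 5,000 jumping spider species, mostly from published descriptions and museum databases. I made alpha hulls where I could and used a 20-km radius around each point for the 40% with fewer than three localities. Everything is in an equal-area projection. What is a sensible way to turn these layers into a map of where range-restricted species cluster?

Most people would start by summing 1/A, the inverse of each range area, and perhaps impose a small minimum area when the map looks spotty. With your data, both will tend to pick out arachnologists' favorite sites.

Your one-point spiders have A ≈ 1,257 km², so each counts about 80 times as much as a species with a 100,000-km² range. Yet many probably have sizeable ranges that nobody has traced. A minimum of two circles leaves a 40-fold advantage. The adjustment needs to be tens of times bigger than a circle.

**Give every species the weight 1/(A + c), and start at c = 60,000 km².** The advantage shrinks to about 2.6, although a one-point spider still counts about 17 times as much as one covering a million km².

Add up the weights in each cell and choose a cutoff for centers, such as the highest-scoring 10% of land. Do the same for c = 0, 5,000, 15,000, 30,000 and 120,000 km², and view the maps together with your localities plotted on top. Settle on the smallest constant where the little islands around records have largely faded and small centers with good independent documentation are still visible. Going higher eventually erases those too. In your paper, state which centers hinge on the constant.

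That comparison is your real justification, because 60,000 km² was picked by eye and hasn't been tested against known ranges. A regional analysis may need less, and plain 1/A can be fine where surveys have confirmed the small ranges.

Lastly, see whether your centers track smoothed record density. You can estimate that effect with a random forest of log rarity against density, climate, elevation, realm and rarity in a better-known group, tuned using spatial cross-validation. Predict with every cell given the maximum density. Be cautious about centers that drop out, and regard any new ones as leads for fieldwork.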